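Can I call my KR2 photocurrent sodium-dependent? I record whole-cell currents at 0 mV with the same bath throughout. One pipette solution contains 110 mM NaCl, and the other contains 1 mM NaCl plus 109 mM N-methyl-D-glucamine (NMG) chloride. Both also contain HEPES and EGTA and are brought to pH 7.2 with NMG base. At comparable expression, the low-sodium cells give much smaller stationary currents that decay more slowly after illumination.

Yes, you can. Substitution experiments become misleading when potassium replaces sodium, because KR2 pumps potassium weakly and its contribution gets credited to residual sodium or protons. Your substitute is NMG, which is not transported, and neither pipette solution contains potassium. With pH and ionic strength matched, a smaller current and a slower decay are just what reduced substrate supply should produce.

Report the difference as dependence on intracellular sodium. Results from different groups are mixed, so check that the pattern holds across your own replicate cells.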